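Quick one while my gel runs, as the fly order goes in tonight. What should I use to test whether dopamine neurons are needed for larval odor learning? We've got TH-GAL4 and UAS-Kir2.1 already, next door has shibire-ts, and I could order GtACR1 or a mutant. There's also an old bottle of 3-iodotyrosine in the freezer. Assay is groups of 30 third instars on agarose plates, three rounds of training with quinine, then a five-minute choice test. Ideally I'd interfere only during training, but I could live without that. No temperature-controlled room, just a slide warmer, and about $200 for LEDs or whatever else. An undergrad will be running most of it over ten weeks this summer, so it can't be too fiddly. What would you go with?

Order UAS-GtACR1 and cross it to TH-GAL4. It gives you training-only silencing at the flick of a switch, and green LEDs plus all-trans-retinal should roughly fit your budget.

1. Raise larvae in the dark on food with 0.5 mM retinal.
2. Use roughly 525 nm light, starting near 2 mW/cm² at the plate. Check that larvae crawl normally and the agarose stays cool.
3. Illuminate both odor exposures in every round, because larvae dislike light and could learn it as a punishment. Train reciprocal groups and handle them under dim red light.
4. Test in darkness with quinine in the plate, since larvae express this memory poorly without it.
5. Include both parental controls and a no-retinal group, aiming for 15 reciprocal pairs each. Check odor preference and quinine avoidance under green light.

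Borrow shibire-ts as your backup. It also allows training-only blockade, but holding agarose at 33 to 34°C on a slide warmer is fiddly. Kir2.1 silences throughout development, so it's harder to interpret, though good for a pilot while the new stock expands. I'd skip the mutant and the old 3-iodotyrosine, which lack the timing you want.

Have the student get reliable learning in controls during the first two weeks, and put the retinal on tonight's order too.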